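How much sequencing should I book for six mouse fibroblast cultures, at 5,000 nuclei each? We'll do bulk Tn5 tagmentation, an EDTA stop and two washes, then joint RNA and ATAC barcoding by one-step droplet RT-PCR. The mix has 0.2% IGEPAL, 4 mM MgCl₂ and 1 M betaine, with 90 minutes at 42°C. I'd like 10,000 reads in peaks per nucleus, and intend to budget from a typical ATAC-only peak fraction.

Your calculation assumes that the material stays unchanged through a long processing step. Where reactive ingredients remain, new products build up and get counted with the originals. People tracing radiolabelled drugs meet this pattern: a metabolite can disappear during plasma workup, probably into another labelled compound, while total recovery remains reassuringly high.

Your read total could be equally misleading. Some Tn5 and free adapters probably get through the washes. With magnesium restored, the enzyme can cut DNA from lysed nuclei, and the adapters can prime unwanted products. You would then get fewer useful reads than budgeted and could miss weak peaks.

Specifically, 4 mM MgCl₂ buys better RNA recovery than 2 mM but depresses the fraction of reads in peaks (FRiP), so settle the chemistry before booking. Put an unamplifiable decoy duplex and a 3′-blocked oligo complementary to the Tn5 adapter into the master mix, at final droplet concentrations of 1 µM and 0.5 µM respectively. Pilot this against plain 2 and 4 mM mixes at matched depth. FRiP should return to about the 2 mM value with the RNA gain intact. Then divide 10,000 by that measured FRiP to get the usable ATAC reads needed per nucleus.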